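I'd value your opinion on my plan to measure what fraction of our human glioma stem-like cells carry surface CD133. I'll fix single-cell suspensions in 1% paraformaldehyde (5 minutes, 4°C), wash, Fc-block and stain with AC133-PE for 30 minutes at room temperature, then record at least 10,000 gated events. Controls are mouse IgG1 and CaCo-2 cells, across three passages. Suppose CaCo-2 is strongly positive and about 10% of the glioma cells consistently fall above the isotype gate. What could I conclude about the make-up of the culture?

You could conclude that about 10% of the cells are detectably AC133-positive under these conditions, but not that the other 90% lack surface CD133. I'd treat that figure as a lower bound on the fraction carrying the protein.

My hesitation is over what the antibody sees. AC133 binds one extracellular epitope whose accessibility depends on the protein's folding and glycosylation state, and cells can lose that reactivity while keeping CD133. Would that apply here? It would need the protein's presentation to vary with cell type or differentiation, and glioma cultures, with their mixed cell states, are just where that is a real possibility. The error runs in one direction and could be large, since a culture with 10% carriers and one with mostly carriers, few of them exposing the epitope, could give the same plot.

Do the controls separate those cases? CaCo-2 shows that the antibody and fixation work on CaCo-2's form of the protein. The isotype estimates nonspecific binding, and three passages show reproducibility, but stable masking would be reproducible too.

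I'd stain in parallel with an antibody against a separate extracellular epitope that doesn't depend on glycosylation, ideally validated on CD133 knockout cells. Alternatively, sort live AC133-negative cells, biotinylate their surface proteins, and blot the pull-down with a C-terminal CD133 antibody. A clear band would mean you are missing carriers. Until then, label the populations AC133-positive and AC133-negative.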